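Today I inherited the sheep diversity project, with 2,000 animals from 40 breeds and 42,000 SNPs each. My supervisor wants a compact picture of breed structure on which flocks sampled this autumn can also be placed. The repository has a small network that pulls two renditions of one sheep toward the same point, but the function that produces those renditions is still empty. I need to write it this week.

Setting calls to missing tempts me because it invents nothing. On its own, though, it could cost me roughly fourfold in errors on new sheep, and extra missingness wouldn't compensate. Wrong calls may be what teaches tolerance of differences between relatives.

My function will therefore flip first and mask second, drawing each rate anew, uniformly up to 0.99. A flipped homozygote becomes 1, and a flipped 1 becomes 0 or 2 with equal probability. Since the supporting evidence is slim, I'll also run a masking-only baseline and compare breed assignments on reserved animals.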